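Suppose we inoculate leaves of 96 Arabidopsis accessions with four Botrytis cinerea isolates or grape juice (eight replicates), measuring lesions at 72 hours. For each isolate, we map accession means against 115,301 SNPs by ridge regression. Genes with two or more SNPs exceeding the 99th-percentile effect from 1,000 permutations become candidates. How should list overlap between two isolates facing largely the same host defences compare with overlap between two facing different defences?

Overlap should be greater for the two isolates facing largely the same defences, although even their lists may share only a minority of genes.

If the same variable defences limit both isolates, accessions will rank similarly for lesion size. Ridge regression on a common genotype matrix turns similar sets of means into similar SNP effects, so more of the same genes will pass. Different defences give less correlated means, and overlap closer to background.

Could chance hits erase that contrast? With only 96 accessions, individual effects are poorly resolved, and a 99th-percentile threshold passes roughly 1,150 SNPs even without any true association. Requiring two SNPs helps only partly, because neighbours are linked. However, the estimated effects at noncausal SNPs also derive from the accession means, so they too agree more when those means agree. Noise and the hard cutoff reduce overlap without changing the expected order, while large, SNP-rich genes add background to both comparisons. Shared defences should therefore give more shared candidates, though any particular candidate would still need validation.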